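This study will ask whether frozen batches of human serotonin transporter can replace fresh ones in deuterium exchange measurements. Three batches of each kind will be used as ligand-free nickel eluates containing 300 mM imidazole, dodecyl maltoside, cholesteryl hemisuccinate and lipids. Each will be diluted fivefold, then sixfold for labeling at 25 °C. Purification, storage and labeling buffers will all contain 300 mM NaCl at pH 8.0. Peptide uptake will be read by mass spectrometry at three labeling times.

**Preparation.** Imidazole will be at 60 mM before labeling and 10 mM during it. Such carryover matters when this transporter is compared across ions, because samples containing imidazole exchange more in several regions in K+ without a matching rise in Na+. That design requires dialysis into each buffer. In this study, every sample is ligand-free transporter in Na+, where imidazole makes no appreciable difference, so dilution is adequate.

**Measurement.** We will label each batch in triplicate at each time, with matched protein concentrations and identical quench and digestion conditions. Fresh and frozen samples will be run in random order.

**Comparison.** For every peptide and time, we will average the replicates within each batch and subtract the fresh mean from the frozen mean. We will judge that difference against the variation between batches, report its confidence interval, and check that overlapping peptides agree.

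**Decision.** We will use the diluted eluates without dialysis or imidazole controls, and read consistent differences as effects of frozen storage.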